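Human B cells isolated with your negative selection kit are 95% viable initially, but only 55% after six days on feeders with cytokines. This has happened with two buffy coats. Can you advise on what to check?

With 95% starting viability, the culture conditions are a likelier cause than the isolation. Please check these in order:

1. Make sure dead feeders aren't being counted, by measuring viability within CD45+ CD19+ cells.
2. Confirm feeder CD40L expression. Few clusters by day 3 suggest weak stimulation, so thaw an earlier passage. Wash mitomycin-treated feeders at least three times.
3. Try fresh cytokines, starting with 10 to 50 ng/mL IL-21. If you also add IL-4, test wells without it, since it can lower viability, especially on high-CD40L feeders. If you need it for IgE switching, titrate from 0.1 ng/mL on plentiful low-expressing feeders.
4. If cells grow and then crash, keep them below a million per mL and replace half the medium every two to three days.

Counts on days 1, 3 and 6 will help separate these. Heavy death by day 1 suggests stressed starting cells, so compare fresh blood. If it persists, send us those counts and your kit lot number.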